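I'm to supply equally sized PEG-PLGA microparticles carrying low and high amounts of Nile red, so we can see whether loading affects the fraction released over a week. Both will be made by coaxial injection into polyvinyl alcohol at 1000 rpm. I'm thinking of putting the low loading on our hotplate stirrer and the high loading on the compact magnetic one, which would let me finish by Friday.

That split could spoil my size match. Stirrers showing the same rpm can give mean diameters about a third apart, and I'd probably blame the dye. Consistent repeats on each wouldn't expose the mistake. With evidence from just one pair of models, I can't predict whether ours differ.

To use both, I'd first need three batches of one recipe on each, with the gap and batch scatter well within my matching tolerance. There isn't time. I'll make both loadings on the compact stirrer, with the same bar, vessel and needle, and check diameters before measuring release.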